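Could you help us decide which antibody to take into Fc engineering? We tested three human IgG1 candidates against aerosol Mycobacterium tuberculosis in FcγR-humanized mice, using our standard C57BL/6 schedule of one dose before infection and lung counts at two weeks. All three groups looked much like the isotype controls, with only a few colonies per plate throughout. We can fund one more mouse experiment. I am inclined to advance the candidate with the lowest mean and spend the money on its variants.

Spend it on retesting the three parents, because these counts probably cannot rank them. Sparse control plates leave little room to measure protection. Your line can have a lower lung burden than wild-type mice at two weeks with no treatment at all, a gap that largely closes by week four.

1. Repeat the comparison with lungs collected at three weeks.
2. Inject 50 μg intraperitoneally one day before challenge and again ten days after it to sustain exposure. Anti-human IgG generally rises only around weeks four to five, which you can verify with paired sera.
3. Allow 16 × (SD/difference)² animals per arm for roughly 80% power, using log10 CFU and the smallest gap between candidates that would change your choice. Use a humanized-mouse SD, remembering that counts near the detection limit estimate it poorly.
4. Rank the candidates only once control burdens prove high enough to reveal the reduction you expect.

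Three weeks has not been established as the optimum, and the early deficit may vary between colonies. Untreated humanized and wild-type groups in the same aerosol run would show how much of it remains in yours.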